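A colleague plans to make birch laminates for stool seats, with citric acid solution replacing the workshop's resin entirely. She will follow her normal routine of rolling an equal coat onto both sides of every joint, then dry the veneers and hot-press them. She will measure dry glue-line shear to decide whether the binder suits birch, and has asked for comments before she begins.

The double coating could make her reject a usable binder. In poplar, two faces equally treated with citric acid delaminate severely, while treated against untreated bonds well. That failure rests on a brief observation, and whether placement or total acid causes it is unknown. The rule is not established for birch, so she should press one-face and two-face panels identically and compare delamination and dry shear, starting from poplar's 134 g/m² of 50% solution per coat. Unless two coated faces bond equally well, she should treat only one face per joint.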